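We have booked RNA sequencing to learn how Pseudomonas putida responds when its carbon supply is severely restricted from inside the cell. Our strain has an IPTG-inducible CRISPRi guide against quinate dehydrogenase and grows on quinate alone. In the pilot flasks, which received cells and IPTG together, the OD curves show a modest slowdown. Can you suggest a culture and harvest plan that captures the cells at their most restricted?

Hold back the IPTG until the cells enter exponential growth on quinate, and add it below one eighth of the blank-corrected plateau OD. Dosing at inoculation may enrich weakly repressed cells, which you would then sequence. Waiting can bring the lowest growth rate down by almost half.

Allow roughly three doublings for leftover enzyme to dilute. Harvest when the local slope of ln(OD) bottoms out, provided an induced non-targeting culture still grows quickly at that density. The benefit may not extend to your gene, so pilot both timings before sequencing.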